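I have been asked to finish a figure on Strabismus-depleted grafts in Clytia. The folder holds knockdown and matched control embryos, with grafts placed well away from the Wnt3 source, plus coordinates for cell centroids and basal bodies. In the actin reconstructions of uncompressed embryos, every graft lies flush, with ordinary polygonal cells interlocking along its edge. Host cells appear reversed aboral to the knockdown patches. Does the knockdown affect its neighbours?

Could the operation alone have turned these cells? That happens when a graft integrates badly, leaving a raised rosette or a smooth collar of elongated cells that can serve as an aboral pole. Here the reconstructions show level tissue and ordinary borders throughout. That explanation does not apply, so I will keep all the embryos and run the normal analysis.

From the coordinates, I will take the vector from apical centroid to basal body and calculate atan2(Δy, Δx). Cells displaced by less than 1 µm will be reported as unpolarised. For every embryo, I will summarise direction and spread with circular statistics in the patch and in the host tissue oral, lateral and aboral to it. Then I will compare those embryo summaries between treatments.

The grafts are far enough from the source that masking by Wnt3 is not a worry. If the aboral reversal holds up and the controls lack it, my legend will say that Strabismus depletion alters the polarity of neighbouring cells.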